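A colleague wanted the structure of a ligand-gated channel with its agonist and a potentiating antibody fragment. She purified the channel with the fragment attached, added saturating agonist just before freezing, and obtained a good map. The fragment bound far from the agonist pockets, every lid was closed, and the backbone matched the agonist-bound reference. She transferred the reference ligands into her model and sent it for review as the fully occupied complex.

Full occupancy has not yet been shown, because the fragment reached the channel before the agonist did. A potentiator favors the agonist-bound shape, so it may close an empty pocket and block later entry, even from a distant footprint. The backbone would match the reference either way, and the model could contain a whole ligand too many.

She should remove the transferred ligands and list every subunit the fragment touches, however slightly. Pockets whose lids belong to those subunits are the ones that may be empty. After refining without symmetry, she should choose a contour that shows strong agonist density at an uncontacted site and view the suspect pockets at that level, checking that their side chains are equally clear.

The most informative addition is a matched sample given agonist first. If a pocket is empty only when the fragment goes first, exclusion is supported. If it is empty both ways, she should consider competition, negative cooperativity or poor local resolution. Evidence for this mechanism is limited, and absent density still allows low occupancy.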